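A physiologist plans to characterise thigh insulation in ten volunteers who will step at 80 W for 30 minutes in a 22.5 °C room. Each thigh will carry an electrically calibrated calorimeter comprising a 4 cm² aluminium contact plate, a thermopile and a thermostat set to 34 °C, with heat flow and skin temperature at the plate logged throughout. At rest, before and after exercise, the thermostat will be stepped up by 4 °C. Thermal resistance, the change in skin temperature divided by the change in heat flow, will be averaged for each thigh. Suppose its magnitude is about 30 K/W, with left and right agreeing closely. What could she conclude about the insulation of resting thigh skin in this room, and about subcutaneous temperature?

Let's start by multiplying 30 K/W by 4 cm², which gives 0.012 m²K/W, or about 0.08 clo. Before we call that thigh insulation, we need to ask whether the patch under the plate behaves like the skin around it.

Bare resting thigh in a 22.5 °C room sits at roughly 30 to 32 °C and is fairly vasoconstricted. We cover it with a device set to 34 °C, then 38 °C. Local warming over that range dilates skin vessels, and the extra blood carries heat away, lowering the resistance we are measuring. Averaging in the post-exercise readings probably lowers it further, because the leg is still warm and well perfused.

Now we draw the heat paths. Heat leaving a whole thigh travels roughly straight outwards, but heat from a 2 cm plate also spreads sideways. For a disc on deep tissue, resistance is about 1/(4ka). With a radius of 1.1 cm and conductivity of 0.3 to 0.5 W/(m·K), we get roughly 45 to 75 K/W without any blood flow. Plate geometry therefore sets much of the reading, and multiplying by area does not remove that dependence. Electrical calibration checks the watts, while left-right agreement shows repeatability, since both legs share these biases.

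Could we get subcutaneous temperature by adding resistance times outward heat flow to skin temperature? That gives us the plate-site temperature at which heat flow would extrapolate to zero. It assumes constant resistance, belongs to no defined depth and describes tissue we have already warmed.

So she can report a bilaterally consistent, local effective resistance of about 30 K/W under this heated probe. It probably substantially understates the insulation of the undisturbed resting thigh, and it does not establish subcutaneous temperature. For those, we would use thin heat-flux sensors at natural skin temperature before exercise, with an independent temperature measurement at a known depth.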